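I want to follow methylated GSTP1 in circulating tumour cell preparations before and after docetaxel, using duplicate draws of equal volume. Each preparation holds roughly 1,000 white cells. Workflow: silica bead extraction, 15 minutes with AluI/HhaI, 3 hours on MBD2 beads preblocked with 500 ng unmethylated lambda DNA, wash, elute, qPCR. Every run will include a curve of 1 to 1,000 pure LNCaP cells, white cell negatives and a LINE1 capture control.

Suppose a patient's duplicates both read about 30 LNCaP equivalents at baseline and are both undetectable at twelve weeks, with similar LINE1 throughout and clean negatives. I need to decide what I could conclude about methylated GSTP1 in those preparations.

Your calibration comes from pure LNCaP cells, which supply intact DNA with densely methylated GSTP1, so the question is whether patient preparations behave similarly enough.

The white cells add roughly 6 ng of DNA, some of it methylated and able to compete for MBD2. That should be well below normal bead capacity, and similar LINE1 recovery argues against capture failing at twelve weeks. This DNA may also act as a carrier during silica extraction, making patient recovery better than that of the lowest standards. That could shift the figure of 30, but it applies at both visits and would not erase the signal.

Patient alleles may also be less densely methylated than LNCaP, and an unmethylated HhaI site within the amplicon destroys that template. However, the baseline duplicates show that this patient's tumour DNA was detectable.

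You could conclude that amplifiable, densely methylated GSTP1 fell substantially in these preparations, from about 30 LNCaP equivalents to below detection. If the one-cell standard amplifies reliably, that suggests a fall of roughly tenfold or more. Fewer recovered tumour cells is the likeliest explanation, although the assay does not distinguish that from less methylation per cell or establish that no tumour cells remain.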